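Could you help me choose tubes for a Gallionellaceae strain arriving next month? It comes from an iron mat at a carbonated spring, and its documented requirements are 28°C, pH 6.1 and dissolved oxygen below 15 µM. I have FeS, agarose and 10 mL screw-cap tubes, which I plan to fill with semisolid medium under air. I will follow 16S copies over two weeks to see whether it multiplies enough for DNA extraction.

Your semisolid plan suits this strain. The deciding detail is its requirement for less than 15 µM oxygen. A gel over FeS develops a gradient that includes such concentrations, allowing the cells to grow at a suitable depth.

I would advise differently if you were enriching from a mat full of Gallionellaceae. In that job, semisolid tubes leave them at less than a tenth of the bacteria, and site-matched liquid over an FeS-free shelf beside the plug raises them to a large majority at high dilution. Under air, however, that shelf sees roughly 75 µM oxygen, about five times your strain's limit. Strains shown to need below about 25 µM belong in the gradient.

Cast an ordinary FeS plug and cover it with the strain's recommended medium in semisolid form at pH 6.1. Let the gradients develop, inoculate along a vertical line, and incubate at 28°C beside an uninoculated tube. Compare final copies with those you added, because rust also forms without cells. Then harvest the growth bands for your extraction.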